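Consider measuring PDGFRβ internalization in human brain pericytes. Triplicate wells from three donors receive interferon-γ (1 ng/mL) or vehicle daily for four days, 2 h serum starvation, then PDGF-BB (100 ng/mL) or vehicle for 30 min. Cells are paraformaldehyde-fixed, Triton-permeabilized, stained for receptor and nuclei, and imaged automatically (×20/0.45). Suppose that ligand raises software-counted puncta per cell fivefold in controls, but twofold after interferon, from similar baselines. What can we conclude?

If this misled you despite clean controls, the hidden step would be equating puncta with internalized receptor. Permeabilized staining at ×20 cannot separate surface clusters from endosomes. However, surface clusters would have to supply much of the count to overturn your reading. In warm cells, PDGFRβ enters endosomes within minutes of saturating ligand, so by 30 minutes the bright, countable spots should be mostly intracellular.

The other question is what sets their number. Four days of interferon could change how much receptor is available or how it is sorted, and similar baseline puncta don't establish equal diffuse surface pools. That could matter considerably for the mechanism, although a smaller surface pool would still mean less receptor delivered to endosomes. The similar baselines do exclude an inflated denominator as the reason for the smaller fold change.

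You can conclude that interferon blunts ligand-induced PDGFRβ puncta formation, most likely reflecting less internalized receptor at 30 minutes. The increase above baseline is about a quarter of that in controls. To go further and claim that each receptor is endocytosed more slowly, you would need an early uptake time course normalized to starting surface receptor.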